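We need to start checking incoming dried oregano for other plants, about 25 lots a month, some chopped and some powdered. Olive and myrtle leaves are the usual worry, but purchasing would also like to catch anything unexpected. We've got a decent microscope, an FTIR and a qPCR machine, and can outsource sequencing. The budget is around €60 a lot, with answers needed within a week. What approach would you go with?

I'd use FTIR plus microscopy on every lot, and outsource sequencing for the suspicious ones.

Pool several increments per lot, mill a portion and run triplicate ATR spectra. Compare against 30 or more verified oregano samples, flagging outliers, and check sensitivity with 5, 10 and 20% olive and myrtle blends. Chloral hydrate mounts reveal olive's shield-shaped hairs and myrtle's oil cavities, although powders take practice.

Send flagged lots, plus a few random ones, for ITS2 metabarcoding to catch unexpected plants. Selective testing should fit your average budget, but agree the turnaround first. Read counts aren't weight percentages, olive can be underdetected, and traces of field weeds are normal.

Add qPCR only if you need fast olive or myrtle confirmation in powders.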